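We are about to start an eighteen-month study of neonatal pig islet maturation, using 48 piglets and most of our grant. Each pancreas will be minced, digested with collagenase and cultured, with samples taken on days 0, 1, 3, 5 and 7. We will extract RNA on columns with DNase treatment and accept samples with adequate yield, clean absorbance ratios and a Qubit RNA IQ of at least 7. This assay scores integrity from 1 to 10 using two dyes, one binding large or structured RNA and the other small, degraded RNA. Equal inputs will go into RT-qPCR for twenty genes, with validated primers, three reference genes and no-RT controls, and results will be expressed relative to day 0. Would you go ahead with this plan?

Every result will be divided by day 0, so what matters is how that sample differs from the later ones apart from maturity. Freshly digested pancreas is largely acinar tissue, which is known to be exceptionally rich in RNase and to die away during this kind of culture. Early samples therefore risk much worse degradation than late ones, and improving RNA quality could look like rising expression.

Would the planned checks catch that? DNase and no-RT controls deal with genomic DNA, and absorbance ratios flag much of the chemical carryover, so neither contaminant worries me. But fragmented RNA can give good yields and clean ratios. Reference genes cancel degradation only when they suffer as much as each target, which is unlikely across twenty genes.

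That leaves the IQ threshold carrying the whole burden. Its first dye binds large or structured RNA, and those are different properties. Most of the sample is ribosomal RNA, which can remain extensively folded after being nicked. A substantially cleaved preparation could therefore score above 7. I cannot be sure it will, but the assay does not measure fragment length, and any failure would fall most heavily on your baseline. Using 48 piglets would only make that bias look more convincing.

Acinar loss also raises the endocrine share of the RNA, so insulin transcripts could climb without any beta cell maturing. That limits the interpretation to changes in the whole preparation, although comparisons among beta cell genes can still be informative. Damage to the baseline is more serious because later analysis cannot reliably undo it.

I would not start the full study yet. Take two or three piglets through the exact time course and run each extract on capillary electrophoresis alongside Qubit IQ. I think poorer early RNA is likely, and falsely reassuring scores are a real risk. If the traces are comparably intact on all days, proceed. If early samples are smeared, improve RNase inactivation at collection until they match, and accept samples by electrophoresis before committing the remaining animals.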